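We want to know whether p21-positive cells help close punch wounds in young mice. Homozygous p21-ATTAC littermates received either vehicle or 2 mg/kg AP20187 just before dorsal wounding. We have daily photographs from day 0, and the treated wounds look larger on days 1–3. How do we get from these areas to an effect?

Any ablation effect arises through a chain: transgene copies supply caspase, the drug activates it, and cells die. One copy may supply too little, making heterozygous nulls suspect. Late dosing also fails, because stored mRNA yields p21 from about 90 minutes and these cells matter early. Your homozygotes were dosed at wounding, so neither problem applies.

Measured area is starting area times the fraction still open. Therefore, calculate A(t)/A(0) and compare groups over days 1–3 as usual. Results vary between laboratories, so check dermal depletion by p21 staining at 24 hours.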